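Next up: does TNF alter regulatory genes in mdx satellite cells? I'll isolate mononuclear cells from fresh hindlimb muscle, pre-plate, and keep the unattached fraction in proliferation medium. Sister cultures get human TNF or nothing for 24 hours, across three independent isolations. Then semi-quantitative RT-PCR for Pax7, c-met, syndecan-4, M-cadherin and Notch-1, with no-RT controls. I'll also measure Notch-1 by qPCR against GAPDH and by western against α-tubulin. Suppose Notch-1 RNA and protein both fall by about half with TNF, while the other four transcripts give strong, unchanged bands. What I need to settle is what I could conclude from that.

We should first ask whose Notch-1 we're measuring. Pre-plating enriches for myogenic cells, but mdx muscle will also contribute some fibroblasts, macrophages and endothelial cells. For those to explain a halving by themselves, they would have to supply at least half the starting Notch-1 RNA and protein, and lose essentially all of it. If they supplied a fifth, even complete shutdown would give us only a 20% fall. Satellite cells and their proliferating progeny express Notch-1 well, and pre-plating removes many of the adherent contaminants, so that explanation is unlikely in a reasonably enriched culture.

Could TNF instead change the mixture? We'd need the myogenic share to fall by roughly half in just 24 hours, starting from sister cultures. That is a large shift, and it should also pull down Pax7 and M-cadherin. Their steady bands count against it, and staining for Pax7 and Notch-1 together would check both the proportions and the source directly.

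We do need some care with those strong bands, because endpoint PCR at plateau can hide a twofold difference. A template dilution or cycle series will tell us how firmly we can call them unchanged. The Notch-1 result doesn't depend on that, since qPCR and western agree using different reference genes.

So we could conclude that 24 hours of TNF lowers Notch-1 RNA and protein by about half in these satellite-cell-enriched mdx cultures, most likely within the myogenic cells themselves. The other four transcripts show no detectable change, which supports a selective effect provided those reactions are in their responsive range. We wouldn't yet know whether TNF acts directly on the gene or whether Notch signalling falls. For the latter, we'd next measure cleaved Notch-1 or targets such as Hey1 and HeyL.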